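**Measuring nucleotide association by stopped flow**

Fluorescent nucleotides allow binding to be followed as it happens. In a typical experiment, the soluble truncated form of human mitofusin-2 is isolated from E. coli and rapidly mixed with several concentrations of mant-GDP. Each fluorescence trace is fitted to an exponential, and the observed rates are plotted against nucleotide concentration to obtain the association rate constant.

Purify this protein in high salt, and withhold magnesium until gel filtration. Conventional buffers containing 400 mM salt and 5 mM MgCl₂ yield mainly dimers that still hold host nucleotide. The probe must wait for those sites to empty, so the traces partly report slow release.

Keep the preparation at 4 °C in HEPES at pH 7.5, with 2.5 mM β-mercaptoethanol in the early buffers. Use 1 M NaCl for lysis and for Ni-NTA washing and elution, then 800 mM for overnight dialysis. Any tag removal is also done without magnesium. Finish by gel filtration into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

Verify a mass near 50 kDa by gel filtration with light scattering. Since monomers can carry GDP too, also examine a denatured portion for nucleotide by ion-pair reversed-phase HPLC at 254 nm. Experience is limited to one human construct and its point mutants, with salt and magnesium altered together, so alter both and check each new construct.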